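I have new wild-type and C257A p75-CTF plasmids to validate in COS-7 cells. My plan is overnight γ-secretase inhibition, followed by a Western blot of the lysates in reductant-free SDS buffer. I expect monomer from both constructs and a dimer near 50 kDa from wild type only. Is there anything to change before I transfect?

The reductant-free buffer catches my eye. Lysate p75-CTF can smear in it and show little monomer, making a good construct look faulty. If yours smears, try 1% β-mercaptoethanol, which appears to tidy the lane while retaining the Cys257 dimer.

Run matched, identically heated wild-type aliquots at 0% and 1% final, well separated on one gel. Less smear with an undiminished dimer band makes the condition usable, without proving that every dimer survived. Then prepare both constructs identically, as any ratio comparison requires, and confirm that only wild type gives dimer.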